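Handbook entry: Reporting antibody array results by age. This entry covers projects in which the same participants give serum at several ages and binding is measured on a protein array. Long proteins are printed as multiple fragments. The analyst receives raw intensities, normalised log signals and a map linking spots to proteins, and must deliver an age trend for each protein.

Fragments of one protein may mature at different rates. The brightest can level off or saturate early, so reporting only the maximum can conceal later change elsewhere.

1. Calculate Pearson correlations across ages for each protein's fragment pairs, within each participant. Average over pairs and participants, because short series are noisy.
2. Flag strongly bound proteins that correlate no better than those near background, since fragments of real antigens usually track each other.
3. Plot their fragments and examine raw intensities for saturation. Do not rely on checking for a change of top fragment, because a flat leader always passes that check.
4. Where a flat leader masks change, sum all the fragment log signals and divide by their number, using identical fragments throughout. Include the leader, as it may be the strongest real response.
5. If the mean remains nearly flat, also report the leader and the remainder separately, because averaging only reduces masking.

Evidence for this problem is limited to one protein family, so diagnose before switching. The maximum remains suitable for parallel fragments or a lone unsaturated responder.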